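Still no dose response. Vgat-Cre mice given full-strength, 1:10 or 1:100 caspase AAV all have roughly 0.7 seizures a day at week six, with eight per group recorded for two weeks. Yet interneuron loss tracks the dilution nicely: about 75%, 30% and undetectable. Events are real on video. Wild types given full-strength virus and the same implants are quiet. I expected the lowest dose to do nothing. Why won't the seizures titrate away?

My best bet is that the seizures come from the Vgat-Cre line itself, possibly provoked by surgery or the implant. They persist without detectable ablation, and your wild types differ in genotype as well as caspase expression. The Vgat-IRES-Cre knock-in can reduce VGAT expression and increase seizure susceptibility, particularly in homozygotes.

Less likely, a small lesion missed by your counts is enough to produce the full effect. Check sections around the injection track, although equal rates at 75% and undetectable loss argue against this.

To separate these, randomize Vgat-Cre littermates to implants alone, a reporter virus plus implants, or full-strength caspase plus implants. Use about eight each, matched for zygosity, on the same schedule. Caspase kills as it expresses, leaving no clean baseline after injection, so the reporter group is your primary control. Seizures with implants alone implicate the line, and video of unoperated carriers will help show whether surgery is needed. If only the two virus groups seize, suspect injection or expression. Further dilutions are worthwhile only if full-strength caspase exceeds the reporter group.

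Check zygosity today. If they are homozygous, move to heterozygotes, and use epidural electrodes if possible. Heterozygotes may seize too. If so, try Gad2-Cre or a Dlx enhancer approach in wild types, with the same controls.

Meanwhile, compare seizure duration and severity in your existing recordings. Seizures cluster, so two weeks of counts could hide a modest ablation effect on top of that background. Next time, record from surgery onward, since the clearest effect can come just after the cells die and fade well before week six.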